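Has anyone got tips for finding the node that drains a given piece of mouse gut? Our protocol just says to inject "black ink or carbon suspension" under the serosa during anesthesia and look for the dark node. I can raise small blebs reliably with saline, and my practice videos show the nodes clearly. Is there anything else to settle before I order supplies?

**Best answer:** The words "black ink or carbon suspension" hide the choice that decides your result. India ink and graphite make local blebs with no visible drainage. Buy Chinese calligraphy ink, which also stays local but darkens the node in seconds. Put 10 µl into your bleb, track the lymphatic and photograph a minute later. Don't fall back on 2% Evans or Chicago blue, since they drain but blur segment boundaries. AMI is the only brand behind this advice, so confirm that yours gives a compact deposit and quick drainage in the ileum.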